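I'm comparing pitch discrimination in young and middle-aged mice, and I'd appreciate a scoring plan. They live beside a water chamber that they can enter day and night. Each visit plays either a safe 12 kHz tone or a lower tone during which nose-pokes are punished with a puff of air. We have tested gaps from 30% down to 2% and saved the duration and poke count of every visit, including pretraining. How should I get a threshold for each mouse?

Mice often pop in with no apparent interest in drinking. Calling that withholding adds false alarms and depresses d′, so a restless mouse can seem to hear poorly.

Plot pretraining visit durations with and without pokes. If a distinct spike of short, pokeless visits appears, put a cutoff at its upper edge before looking at thresholds. Remove all visits below that same cutoff for both tones, keeping longer pokeless ones, then find where d′ crosses 1.

Show your age comparison before and after removal, since leaving quickly is sometimes true avoidance.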